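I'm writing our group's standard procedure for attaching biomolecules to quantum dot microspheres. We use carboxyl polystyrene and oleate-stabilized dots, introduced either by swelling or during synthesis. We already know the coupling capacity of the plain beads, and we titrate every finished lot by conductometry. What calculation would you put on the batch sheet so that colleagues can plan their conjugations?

It is customary to adjust the plain-bead capacity by the titration ratio, but that can predict a gain where there has been a loss. Dots end up at the bead exterior and likely tie up carboxyls, while their ligands seem to titrate without being available for coupling. Put a direct assay of each lot on the sheet instead.

Run loaded and plain replicates of 5 mg, with no-EDC controls. After an hour's activation with excess EDC/sulfo-NHS in MES at pH 5, couple N-APPA overnight in phosphate at pH 8. Verify that extra reporter gives no extra signal. Remove unbound material, then release 2-thiopyridone with 4 mM TCEP for 45 minutes. Centrifuge and collect the supernatant plus two rinses.

Record blank-corrected absorbance at 343 nm (A), total mL (V), path in cm (l) and mg of beads (m). Report 10⁶AV/(8,000lm) nmol/mg as the upper bound for proteins or DNA.

For untested lots, budget one-third of plain capacity after swelling and two-thirds after loading during synthesis. Mark these as provisional, since they may not transfer to your beads.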